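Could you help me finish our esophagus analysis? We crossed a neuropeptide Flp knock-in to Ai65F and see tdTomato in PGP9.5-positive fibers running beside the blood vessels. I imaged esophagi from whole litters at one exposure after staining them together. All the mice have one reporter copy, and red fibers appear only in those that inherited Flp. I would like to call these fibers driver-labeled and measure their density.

Your interpretation holds. Ai65F can light up gut, tracheal and bladder vessels without any recombinase, so vascular signal there counts as probable background until checked in the same organ without the driver. Your structures are nerves, and your littermates already show that their labeling requires Flp.

Proceed with the measurement. Sample equivalent regions, trace red PGP9.5-positive fibers using a fixed threshold, divide their length by tissue area, and average within each mouse. Call the result labeled fiber density, since the share of expressing neurons captured can vary widely between tissues.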